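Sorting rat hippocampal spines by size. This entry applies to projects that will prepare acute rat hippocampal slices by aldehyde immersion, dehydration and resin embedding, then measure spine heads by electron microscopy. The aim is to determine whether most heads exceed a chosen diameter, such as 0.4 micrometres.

Fixed, dehydrated heads in acute mouse cortical slices measure around 20% narrower than high-pressure frozen heads, with no detectable difference in postsynaptic density length. Findings vary by lab, and the effect needs checking in rat hippocampus.

1. Classify heads using raw diameters, then diameters multiplied by 1.22, because preparation could move them across your cutoff.
2. If the majority switches, compare fixed and frozen halves from several rats, since the mouse factor may not transfer. Report raw and locally calibrated answers, calling neither the living size.
3. If the majority holds, report the raw classification.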